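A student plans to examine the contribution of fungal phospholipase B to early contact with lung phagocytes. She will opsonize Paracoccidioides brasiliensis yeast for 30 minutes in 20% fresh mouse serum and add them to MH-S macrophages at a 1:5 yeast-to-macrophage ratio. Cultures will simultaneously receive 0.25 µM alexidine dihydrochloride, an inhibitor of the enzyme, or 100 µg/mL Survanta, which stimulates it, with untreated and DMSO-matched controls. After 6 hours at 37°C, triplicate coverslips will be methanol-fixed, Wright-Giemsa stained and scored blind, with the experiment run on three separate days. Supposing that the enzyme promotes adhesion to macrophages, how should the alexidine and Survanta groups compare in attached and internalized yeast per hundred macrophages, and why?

Alexidine should give fewer attached and internalized yeast per hundred macrophages than its DMSO control, while Survanta should give more than the untreated control. The expected order is Survanta, then the two similar controls, then alexidine.

If phospholipase B promotes adhesion, inhibiting it reduces the number of yeast that form stable contacts with macrophages, and stimulating it increases that number. Attachment precedes engulfment, so internalized counts should move in the same direction even if the enzyme has no role in engulfment itself. Alexidine should not abolish either count, because complement deposited during opsonization provides another route to binding. With only about 20 yeast added per hundred macrophages, absolute counts will be low, and the rise with Survanta is limited by the yeast available.

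Alexidine can be antifungal, so could the counts simply reflect yeast survival? That would require the treatments to change substantially the number of yeast available to bind. The dose is only about 0.15 µg/mL, which is low for outright killing, and Survanta is a largely lipid preparation with no expected fungicidal action. Paracoccidioides also grows too slowly for altered growth to shift numbers much in 6 hours. Even dead yeast would retain their walls and opsonins, and would still be bound, ingested and counted on the stained coverslips. Viability is therefore unlikely to explain the pattern, and both counts should fall with alexidine and rise with Survanta.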